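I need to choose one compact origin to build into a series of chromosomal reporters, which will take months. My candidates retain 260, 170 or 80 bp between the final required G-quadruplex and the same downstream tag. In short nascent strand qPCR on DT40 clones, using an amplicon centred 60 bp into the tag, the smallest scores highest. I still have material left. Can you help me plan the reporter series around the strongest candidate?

Settle the ranking before you clone. Your smallest candidate was read 140 bp from its motif and your largest at 320 bp. Sampling different parts of the nascent strand peak could create a roughly twofold lead, although that estimate has limited support. Reassay the leftovers with midpoints 60, 150 and 240 bp into the tag, from largest candidate to smallest, putting each at 320 bp. Calibrate every pair on the corresponding genomic DNA. Build around a winner only if it leads at several equal distances. If the profiles coincide, choose by size and convenience.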